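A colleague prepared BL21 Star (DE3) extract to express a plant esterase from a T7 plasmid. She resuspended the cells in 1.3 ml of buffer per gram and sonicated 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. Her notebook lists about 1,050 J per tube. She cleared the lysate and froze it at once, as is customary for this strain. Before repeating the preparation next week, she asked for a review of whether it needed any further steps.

Divide the energy by the volume before deciding how to finish the extract. Her dose was 1,050 J/ml, about twice the optimum of roughly 540 J/ml for this setup. The custom of freezing BL21 Star extract immediately suits optimal lysis. At her dose the extract loses activity, and a warm incubation called run-off helps restore it, even for T7 expression. She has probably given up some yield.

Next week she should stop near 540 J per tube, add DTT to 3 mM, centrifuge at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant. Any tube that again receives about double that energy needs the same DTT and spin, followed by one hour at 37°C and a second, identical spin. She should then flash-freeze aliquots of the new supernatant. Recovery may be incomplete, so the lower dose is the better starting point. If an energy reading is lost, she should split that lysate and try both finishes.

To settle on a lasting protocol, she should prepare extracts at about 270, 540, and 1,070 J/ml, each with and without run-off, from both exponential and stationary cultures. Changing one factor at a time would conceal the way energy reverses the value of the incubation. All twelve extracts should be assayed in triplicate for 20 hours at 30°C. The readout should be soluble esterase, because GFP may favor a different extract.

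For each energy and harvest time, she should divide the yield with run-off by the yield without it, expecting values above one at the highest dose. An ANOVA with an energy by run-off interaction will test whether the effect depends on dose. Finally, she should confirm her choice with a fresh culture. Evidence for the rescue is narrow, and she can be more confident of its direction than of its size.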